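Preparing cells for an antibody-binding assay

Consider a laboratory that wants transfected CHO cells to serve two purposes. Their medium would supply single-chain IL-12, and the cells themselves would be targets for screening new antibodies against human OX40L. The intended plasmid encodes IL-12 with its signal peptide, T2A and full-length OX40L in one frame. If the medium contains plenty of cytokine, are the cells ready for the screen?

Each product must be verified where it is needed. T2A yields two proteins from one frame without ensuring that both reach their destinations. In cultured B16-F10 melanoma cells, mouse 4-1BBL encoded after IL-12 and T2A is scarcely detectable on the surface, although the cytokine is secreted well. OX40L shares its type II orientation, with the C-terminus outside. Whether it shares the defect in CHO cells is an open question, but such a loss would make good antibodies look like nonbinders.

Transfect the construct, separate plasmids and empty vector in parallel at equal total DNA. After 48 hours, stain intact cells with an established OX40L antibody for flow cytometry, and measure IL-12 by ELISA.

Two low values call for a transfection check. Loss of the ligand alone calls for separate plasmids, or for trying OX40L first and retesting. That reversal leaves about twenty T2A residues on the exposed end, which could affect antibody binding. When both values lie within about twofold of the separate plasmids, retain the original order and begin screening.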